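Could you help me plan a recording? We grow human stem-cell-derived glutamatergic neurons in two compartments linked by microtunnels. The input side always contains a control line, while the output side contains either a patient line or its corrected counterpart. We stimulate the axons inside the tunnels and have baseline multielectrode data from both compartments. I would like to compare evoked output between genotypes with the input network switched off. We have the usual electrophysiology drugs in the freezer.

Use CPP and CNQX on the input side, starting at 50 µM each. They interrupt glutamatergic transmission while the tunnel axons remain excitable. Leave the tetrodotoxin in the freezer, because it can eliminate most evoked output despite a counterflow, probably by reaching the stimulation site. Spontaneous output activity would give you no warning.

Take a fresh baseline, add the antagonists, and keep the output medium about 2 mm higher. Treat sister devices with a sham exchange. Skip 20 minutes, then repeat your baseline train, counting spikes per electrode from 10 to 300 ms after each pulse in both compartments.

Compare genotypes only once input responses have gone and output responses have survived. Fading output calls for a leakage check. Also look for remaining input spikes, since intrinsic and antidromic firing are spared. Remember that your counts include recurrent activity within the output network.

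The approach has only narrow support from mouse cultures, so pilot it on your lines first. Activity driven by another transmitter may resist these drugs.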